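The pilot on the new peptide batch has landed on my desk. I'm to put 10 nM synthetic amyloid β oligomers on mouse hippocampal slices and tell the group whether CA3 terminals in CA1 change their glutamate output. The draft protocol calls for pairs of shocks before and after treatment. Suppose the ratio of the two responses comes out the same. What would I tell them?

I could only tell them that the ratio held, since low oligomer doses can boost release here without moving it. I need to watch the vesicles, particularly as results vary across labs and doses and I must check our own preparation. Ratios in 100 µM cyclothiazide, given to both groups with time-matched drug-free slices alongside, will serve only as backup. I'll book the microscope, load FM1-43, destain at a fixed 10 Hz and give the group an answer based on treated versus vehicle half-lives.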